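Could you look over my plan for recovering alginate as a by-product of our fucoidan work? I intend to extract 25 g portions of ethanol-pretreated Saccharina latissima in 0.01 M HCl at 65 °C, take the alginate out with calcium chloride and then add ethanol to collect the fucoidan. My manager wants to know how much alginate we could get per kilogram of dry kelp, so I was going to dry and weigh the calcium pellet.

Find out what the pellet contains before giving your manager a number. From this extract it carries more fucose than mannuronic acid, which measures only around one part in twenty or less. If, as I expect, calcium is pulling down fucoidan and the weak acid is releasing little alginate, the weight will flatter your by-product. Some alginate also ends up in the ethanol fraction you mean to call fucoidan.

Run three precipitations and wash half of each pellet. Determine dry mass and ash on the halves, then fucose, mannuronic acid and guluronic acid on both halves and the supernatants. Hydrolyse a known alginate in the same batch to estimate recovery.

Should the washed material still be low in alginate, or uronic acids remain in solution, try a sugar-based yield first. For each of your two precipitates, calculate 100 × dry mass × uronic acid content × 0.907 ÷ dry kelp mass, and add the percentages. Content means the two acids' summed mass fractions, corrected for recovery. For now, tell your manager the weight represents "CaCl₂-precipitated solids".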